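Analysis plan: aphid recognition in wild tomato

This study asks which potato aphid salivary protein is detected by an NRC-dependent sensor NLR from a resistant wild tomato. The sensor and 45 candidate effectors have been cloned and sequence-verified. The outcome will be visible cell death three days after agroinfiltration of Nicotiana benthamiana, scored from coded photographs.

Death will not automatically count as recognition, because a transferred sensor can activate the host's NRC helpers unprompted, even under a weaker promoter. If the sensor alone kills wild-type but not nrc2/3/4 leaves, all screening will use the knockout. Each spot will receive the sensor, one effector and a wild tomato NRC. That helper must first have stayed quiet with our sensor and supported death with a known compatible sensor and effector. We will call hits only on leaves where sensor plus helper, without effector, leaves the tissue healthy.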